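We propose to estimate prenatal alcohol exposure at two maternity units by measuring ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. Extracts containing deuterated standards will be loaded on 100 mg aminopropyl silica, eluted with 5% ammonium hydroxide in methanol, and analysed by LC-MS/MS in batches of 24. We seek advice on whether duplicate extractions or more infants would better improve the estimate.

Both options assume that a single elution adequately separates a trace target from a very dirty material. Whatever is recovered alongside a target can hinder its detection, and will do so in every replicate. DNA extracted from cat faeces, for instance, can retain PCR inhibitors that hide intestinal parasites and make infection look rarer.

Here the proposed eluent delivers substantial meconium interferences to the instrument, where they probably reduce the response. Deuterated standards can correct a ratio but cannot bring back an undetectable peak. Either investment could therefore buy a more precise underestimate.

I would settle replication after revising the cleanup and measuring its precision in spiked meconium. The ammonia should be in acetonitrile, which frees EtS while the cartridge holds EtG and the interferences. Please specify 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile for that fraction. Follow it with 1 mL of 1% formic acid in methanol, which now clears interferences and spares EtG. After a 1 mL methanol rinse and vacuum drying, recover EtG with 1 mL of 3% formic acid in methanol. Budget for separate evaporation of the two fractions and for matrix-matched calibrators.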